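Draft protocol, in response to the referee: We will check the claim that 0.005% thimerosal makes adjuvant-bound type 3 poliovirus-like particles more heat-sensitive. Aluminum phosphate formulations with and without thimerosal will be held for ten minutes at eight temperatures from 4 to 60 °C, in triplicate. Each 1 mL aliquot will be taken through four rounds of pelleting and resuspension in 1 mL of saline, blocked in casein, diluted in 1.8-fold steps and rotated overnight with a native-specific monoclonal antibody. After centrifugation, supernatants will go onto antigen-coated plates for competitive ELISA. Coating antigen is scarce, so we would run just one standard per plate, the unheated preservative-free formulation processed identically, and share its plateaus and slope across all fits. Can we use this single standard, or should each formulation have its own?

A single standard fails if thimerosal changes how the assay responds, apart from changing how much native antigen survives. The most direct route would be mercury carried into the overnight antibody incubation. But if I assume 50 µL remains with each pellet, four washes dilute free thimerosal about 160,000-fold before the dilution series even starts. Some could stay bound to capsid cysteines, but that is part of the treatment being tested, and little should be available to harm the antibody.

Next I wonder whether the plateaus and slope can be shared. The plate sees only the antibody left in the supernatant. One plateau corresponds to no depletion and the other to complete depletion, so both belong to the antibody and plate rather than the formulation. If heating removes native epitopes and leaves the survivors binding normally, the curve shifts along the dilution axis without changing shape. Partly altered epitopes could change the slope, but nothing here points to that, and a separate unheated standard would not correct a change caused by heating anyway.

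Could the formulations lose different amounts of antigen during washing? They have the same adjuvant and handling, and 0.005% thimerosal is only about 0.12 mM, so I would not expect much effect on adsorption. Any constant difference in recovery would show in the 4 °C samples and would change the height of the thermal curve without moving its midpoint.

Finally, I ask what a second standard would buy. Unheated thimerosal formulation is already in the design as its 4 °C point, with a full dilution series in triplicate. Making it a standard on every plate would spend scarce antigen and define its starting potency as 100%, obscuring any loss that thimerosal causes without heat.

I am confident the single standard is appropriate. I would use the unheated preservative-free formulation on each plate and share its plateaus and slope as drafted.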